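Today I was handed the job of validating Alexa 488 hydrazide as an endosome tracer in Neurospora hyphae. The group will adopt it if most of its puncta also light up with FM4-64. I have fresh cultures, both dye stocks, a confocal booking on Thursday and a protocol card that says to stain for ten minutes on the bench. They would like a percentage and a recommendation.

Both dyes have to cross the hyphal wall, and they differ in charge and size. If Alexa becomes plentiful at the membrane first, early vesicles will lack red signal and I could reject a perfectly good tracer. Shortening the pulse is unlikely to help, because loading and washing already hide the earliest events.

I need both dyes in place before uptake starts. I will chill the hyphae for ten minutes, then keep them on ice for 45 minutes in 2 mM Alexa with 10 µM FM4-64. Neither dye can wait until warming. After an ice-cold wash, I will check that the cytoplasm has no puncta and allow about 40 minutes at room temperature.

My percentage will be 100 times the double-labelled count over the total Alexa-positive count, per hypha. Bench-stained hyphae will get an identical chase for comparison.

I am borrowing a thinly tested Chara recipe, and fungal walls are different. I must confirm that growth resumes, extend cold loading until overlap stops rising, and check detection limits before recommending anything.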